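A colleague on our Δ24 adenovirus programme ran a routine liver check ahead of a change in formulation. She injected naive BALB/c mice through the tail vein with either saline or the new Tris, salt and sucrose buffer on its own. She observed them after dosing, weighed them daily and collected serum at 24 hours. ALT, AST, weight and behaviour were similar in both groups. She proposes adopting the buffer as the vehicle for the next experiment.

Serum transaminases rise when damaged cells leak them into blood, and fall as they are cleared. A sample therefore has to be timed to the injury that could plausibly occur. After intravenous Δ24 virus there are two candidates: early Kupffer cell death associated with capsids, and later damage linked to viral gene expression in the liver. Such experiments need blood at about 12 hours and again at 48–72 hours.

These animals received only buffer or saline. There were no capsids to take up and no viral genes to express, so neither reason for that schedule applies. A 24-hour panel, supported by weights and observation, is a reasonable routine screen for familiar excipients.

Her proposal can go ahead. She should report the group differences with confidence intervals, check the values against the facility's reference ranges and record that the buffer showed no sign of liver injury at this volume. Once virus is added, she should check its time course in her own mice, because labs' findings with these vectors are mixed.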